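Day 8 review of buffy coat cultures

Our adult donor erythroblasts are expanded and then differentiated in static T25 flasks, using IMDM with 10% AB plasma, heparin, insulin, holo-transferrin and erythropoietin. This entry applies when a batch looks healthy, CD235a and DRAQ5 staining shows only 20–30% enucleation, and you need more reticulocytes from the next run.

1. Switch to human plasma-like medium (HPLM), because IMDM itself can limit differentiation despite added plasma. Expect roughly double the day 8 enucleation and more cells.
2. Add 2% human serum, 500 µg/mL holo-transferrin and 3 U/mL erythropoietin. These supply cholesterol, iron and survival signals, and are sufficient.
3. Refresh on days 3 and 6, then harvest around day 8, when counts have plateaued.
4. Run identically supplemented, seeded and fed IMDM flasks for at least three donors, because the evidence is limited. Compare viable count × enucleated fraction ÷ cells seeded.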